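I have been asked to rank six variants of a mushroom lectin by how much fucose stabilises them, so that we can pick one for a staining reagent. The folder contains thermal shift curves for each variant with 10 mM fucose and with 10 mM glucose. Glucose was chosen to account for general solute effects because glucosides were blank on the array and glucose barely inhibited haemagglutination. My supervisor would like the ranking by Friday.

The obvious move is to subtract each glucose melting temperature from its fucose partner and sort the differences. But that assumes glucose leaves the protein empty, and I have no evidence of that. A separate pocket enclosing the anomeric hydroxyl would neither accept printed glucosides nor hold red cells. Glucose could bind there as tightly as fucose binds elsewhere. I would then expect subtraction to understate stabilisation, perhaps unequally across variants.

So I need solution affinities first. I will use calorimetry on about 50 µM protein, injecting 20–50 mM fucose, glucose and other candidate controls separately. I will subtract dilution heats and recheck flat traces at a second temperature.

Next I will calculate occupancy as [sugar]/(Kd + [sugar]). At our 10 mM, a Kd of 1 mM would fill about nine sites in ten. I want a control that leaves every variant nearly empty.

If the calorimeter is unavailable, I will compare concentration series of several dissimilar sugars against buffer alone before subtracting anything. The ranking has to wait for that check.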